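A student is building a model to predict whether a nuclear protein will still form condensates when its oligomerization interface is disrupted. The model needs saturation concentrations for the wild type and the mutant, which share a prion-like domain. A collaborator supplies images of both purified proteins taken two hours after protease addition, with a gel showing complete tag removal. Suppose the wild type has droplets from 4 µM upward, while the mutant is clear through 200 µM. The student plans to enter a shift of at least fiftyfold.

**1. How do images like these arise?**

Removing the tag permits condensation, but droplets still have to form. Oligomerizing proteins can do this quickly, while weakly interacting ones can remain clear for 10–12 hours at concentrations that eventually separate. Slow nucleation is the likely, though unproven, explanation. A clear well at two hours may thus be either below threshold or still waiting. Neither complete cleavage nor a monomeric size-exclusion profile distinguishes these cases.

**2. Can the fiftyfold shift go into the model as a conservative limit?**

No. The mutant's threshold may lie inside the range that looked clear, so the images provide neither a lower bound nor a fold change. Using 200 µM as a floor could make the model predict a dissolved protein where condensates would eventually form. The student should record that no mutant droplets had appeared by two hours and leave that parameter undetermined.

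**3. How should usable inputs be obtained?**

Both proteins must be scored at a shared time of at least 12 hours, set by the slower one. The collaborator can reimage the original samples if they have remained sealed. Otherwise, she should concentrate the mutant with its tag on and prepare fresh series, taking the mutant to at least 300 µM if possible. She should add protease, seal immediately to prevent evaporation, keep the temperature constant and confirm cleavage separately.

Because the recommended wait derives from one set of related constructs, she should image again at about 24 hours and extend the incubation if the boundary is still moving down. Late objects must be round droplets rather than fibrils or aggregates.

Each input is then a range between the highest clear and lowest droplet-bearing concentrations, accompanied by time, temperature and buffer. These are apparent thresholds. Treating them as equilibrium values requires further evidence, such as a steady supernatant concentration that does not vary with total protein.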